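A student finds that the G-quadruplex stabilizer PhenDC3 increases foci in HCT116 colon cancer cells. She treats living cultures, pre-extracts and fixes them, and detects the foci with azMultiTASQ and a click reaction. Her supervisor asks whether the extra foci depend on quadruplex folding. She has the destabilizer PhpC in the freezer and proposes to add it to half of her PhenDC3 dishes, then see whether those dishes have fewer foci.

The telling detail is that azMultiTASQ is applied to pre-extracted, fixed cells, a preparation in which PhpC alone can increase foci.

**Question 1. Why might her proposal miss a real effect?**

Her two sets of dishes may start from different baselines. For unknown reasons, PhpC can add about half again to nuclear counts and roughly quadruple cytoplasmic ones. A small ligand response on top of that can equal or exceed a full response on top of vehicle. The evidence is narrow, and PhpC can lower the signal with other stains, such as BG4, so she must measure the baseline herself.

**Question 2. What should she do at the bench?**

She needs vehicle (V), PhenDC3 (L), PhpC (P) and the combination (PL) in every independent experiment. Because PhpC is a weak binder, she uses the lowest subtoxic ligand dose that consistently raises counts and gives 20 µM PhpC a one-hour head start. Four hours after adding ligand, she pre-extracts, fixes, incubates with 20 µM probe for an hour, and attaches the dye. She counts the nucleus, minus nucleoli, apart from the cytoplasm. Thresholds stay unchanged within an experiment, and dim cells are outlined manually.

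**Question 3. What would count as suppression?**

PhenDC3 must produce a smaller rise over PhpC than over vehicle. Using mean counts, she computes R = (PL/P)/(L/V) for each experiment and tests log R across them. L/V should clearly exceed one, and R should fall below one. She also reports P/V, rules out saturation from crowded foci, and verifies that PL − P is less than L − V, because an elevated baseline alone compresses fold changes. A nonsignificant gap between PL and P does not settle the matter. Repeating all four conditions with γH2AX staining provides a separate check.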